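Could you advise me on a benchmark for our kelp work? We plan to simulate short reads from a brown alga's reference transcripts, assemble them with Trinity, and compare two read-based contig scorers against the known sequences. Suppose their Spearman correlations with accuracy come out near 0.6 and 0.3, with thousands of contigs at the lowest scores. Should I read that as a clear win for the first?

Not yet. In default SOAPdenovo-Trans assemblies of simulated reads, bottom-scored contigs include accurate ones, and removing the group reverses the scorers' ranking. With Trinity, treat that as a risk to check.

Plot each score against accuracy and locate the bottom bands. Remove contigs in either band, then recalculate both correlations on the remaining rows. Present this beside the full result, never alone, because it selects on the scores. Call it a clear win if the lead and gap persist. Otherwise, report that the outcome depends on the bottom-scored contigs.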